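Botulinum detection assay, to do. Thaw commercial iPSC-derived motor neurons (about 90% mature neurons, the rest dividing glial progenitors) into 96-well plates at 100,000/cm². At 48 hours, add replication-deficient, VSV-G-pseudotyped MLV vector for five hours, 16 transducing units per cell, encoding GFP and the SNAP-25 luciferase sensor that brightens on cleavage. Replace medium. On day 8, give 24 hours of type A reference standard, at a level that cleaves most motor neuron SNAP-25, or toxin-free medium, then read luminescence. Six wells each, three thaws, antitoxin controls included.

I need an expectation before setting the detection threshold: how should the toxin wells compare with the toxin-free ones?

Expect little or no extra luminescence in the toxin wells, with antitoxin making little difference.

MLV needs mitosis to reach the chromosomes, and neither VSV-G nor a high dose changes that. The postmitotic neurons will therefore lack the sensor, which will be expressed mainly in dividing glial progenitors. These largely lack the SV2-dependent uptake route for type A, so neuronal SNAP-25 will be cleaved while the sensor stays mostly intact. Vector damage to neurons is a side issue, since even healthy ones won't report.

Don't set a threshold yet. Switch to a lentiviral vector, confirm GFP in cells with neuronal markers, then repeat the reference standard and antitoxin controls.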